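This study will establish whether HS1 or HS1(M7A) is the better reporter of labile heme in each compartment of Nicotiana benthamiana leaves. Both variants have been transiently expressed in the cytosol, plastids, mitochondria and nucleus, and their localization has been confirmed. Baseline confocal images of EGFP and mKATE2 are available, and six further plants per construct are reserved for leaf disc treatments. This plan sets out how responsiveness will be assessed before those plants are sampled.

Responsiveness will be judged by altering endogenous heme synthesis. Hemin bathing will not be an acceptance test, because without surfactant it can leave every compartment unchanged, including the cytosol. The probable cause is poor uptake, so a flat response would not establish sensor failure, saturation or exclusion from organelles.

1. We will match leaf ages, because young leaves have more labile heme, especially in plastids. Each plant will count as one replicate.
2. To raise heme, we will incubate discs with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for approximately 24 hours without light.
3. To deplete heme, we will apply 0, 125, 250 and 500 µM gabaculine for 24 hours, extending the range if the response is weak.
4. For each region, we will calculate R = summed EGFP / summed mKATE2. Plant means will be divided by the mock mean for the same variant and compartment.
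5. A construct will pass if R decreases with ALA, increases with gabaculine and is independent of expression level at baseline. Nuclear data will be descriptive only, since little response is expected there.
6. In each remaining compartment, we will select the passing variant with the clearer dose responses. Lower affinity will not be presumed to be an advantage.
7. Published experience is limited and varies among laboratories, so we will check hemin locally at 0.5 mM against its vehicle. A response to ALA alone will be taken to suggest a delivery problem.

Agreement with total extractable heme will not be required. That total can stay almost constant while the labile pool moves, and it includes heme from Agrobacterium and any hemin adhering to the discs. All outcomes will be reported as relative changes, without conversion to concentrations.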